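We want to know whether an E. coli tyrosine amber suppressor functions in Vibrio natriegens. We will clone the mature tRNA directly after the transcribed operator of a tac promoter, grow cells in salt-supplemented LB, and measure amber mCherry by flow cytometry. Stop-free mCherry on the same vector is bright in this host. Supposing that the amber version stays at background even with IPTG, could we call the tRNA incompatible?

Poor reporter expression in a new species would be the standard objection, and your bright stop-free control disposes of it. But you would be judging a molecule while making it with an unnatural extension. Whenever activity depends on accurate removal of extra sequence, a negative result may reflect the precursor's design and say nothing about the finished molecule.

Your precursor begins with lac operator RNA, which RNase P is being trusted to remove. Even in E. coli, a leucine suppressor loses all activity behind the transcribed operator of a lactate-responsive promoter. That is a single, unexplained case, so it makes your fusion suspect without condemning it. Still, you could reject a perfectly compatible tRNA.

Before drawing that conclusion, give the tRNA its correct 5′ end. Add a hammerhead ribozyme after the operator, with no intervening bases between its cleavage site and the tRNA's first nucleotide, and with its 5′ arm complementary to the start of the tRNA. This revives the leucine suppressor; whether a natural leader would is untested. Assay the direct fusion, the active ribozyme and a catalytically dead ribozyme, each with and without IPTG. Signal from the active version alone would show that the tRNA works in Vibrio and needs its extension cut away.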